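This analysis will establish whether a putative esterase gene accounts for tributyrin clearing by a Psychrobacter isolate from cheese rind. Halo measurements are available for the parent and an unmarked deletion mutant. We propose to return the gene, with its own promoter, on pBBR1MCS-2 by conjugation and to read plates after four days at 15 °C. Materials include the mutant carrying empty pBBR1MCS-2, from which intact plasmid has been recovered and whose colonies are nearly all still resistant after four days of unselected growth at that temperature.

Complementation will use pBBR1MCS-2 as proposed. This vector can fail to replicate in some Psychrobacter strains, so an untested recipient would call for a shuttle with a native replicon, tried empty before cloning. Experience varies among laboratories, which makes a check in one's own strain decisive. Our mutant already yields intact plasmid and retains it for the length of the assay, so no replacement is needed.

We will clone the gene, verify the insert by sequencing, mate the construct into the mutant and confirm it in purified transconjugants. The comparison groups will be the parent with empty vector, the mutant with empty vector and the mutant with the gene. Independent cultures will be adjusted to equal density and spotted on one batch of agar.

The response will be halo diameter minus colony diameter, averaged within each culture. We will report the difference between the complemented and empty-vector mutants with a 95% confidence interval. Restoration of clearing toward the parental level will support assigning the activity to this gene.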